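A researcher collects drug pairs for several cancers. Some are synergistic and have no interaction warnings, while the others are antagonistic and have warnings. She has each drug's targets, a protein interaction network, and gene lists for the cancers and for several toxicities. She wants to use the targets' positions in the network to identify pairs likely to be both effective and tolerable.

**1. Should she reject pairs whose targets lie near toxicity genes?**

No. By raw shortest-path separation, synergistic pairs without warnings tend to be closer to toxicity genes as well as disease genes, so she would discard promising candidates. Having more targets, or more central ones, is an untested explanation that she can examine with random targets matched for number and degree.

**2. What should she calculate?**

She should seed a random walk with each pair's pooled targets, iterating p ← 0.5Wp + 0.5p₀ to convergence, where W is the normalized adjacency matrix and p₀ is uniform over the seeds. She then ranks non-seed genes, keeps those above the curve's elbow, and runs positive-tailed preranked enrichment against disease and toxicity sets separately. Rank-sum tests compare the groups' normalized scores within each cancer.

**3. What pattern should she expect?**

Disease enrichment should tend to be higher in synergistic pairs, and general toxicity and liver injury enrichment higher in flagged pairs. Cardiotoxicity and neurotoxicity may stay reversed. Her groups differ in both synergy and warnings, so she cannot attribute differences to safety alone.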